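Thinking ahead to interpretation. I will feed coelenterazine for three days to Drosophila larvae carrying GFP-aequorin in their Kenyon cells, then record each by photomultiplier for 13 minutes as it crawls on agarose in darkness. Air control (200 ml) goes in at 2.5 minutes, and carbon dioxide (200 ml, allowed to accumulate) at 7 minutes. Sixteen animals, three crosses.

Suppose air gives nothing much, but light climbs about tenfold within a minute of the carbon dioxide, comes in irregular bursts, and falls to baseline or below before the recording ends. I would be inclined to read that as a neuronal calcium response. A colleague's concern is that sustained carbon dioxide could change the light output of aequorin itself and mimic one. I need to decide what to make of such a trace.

Besides acting as a stimulus, carbon dioxide acidifies tissue and displaces oxygen. To mimic this trace, either effect would have to brighten aequorin tenfold, in bursts, at constant calcium. Acidification tends instead to reduce its calcium sensitivity and dim GFP. Charged aequorin already contains the oxygen needed for emission, so hypoxia mainly slows recharging. These effects should be smooth and neutral or downward, which fits neither the direction nor the shape of the rise.

Gas delivery also disturbs the animal and can change its posture. However, the same volume of air does little, and repositioning a translucent larva on flat agarose is unlikely to increase collected light tenfold.

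The late decline is more ambiguous. Aequorin is consumed as it emits and recharges slowly, while accumulating carbon dioxide anaesthetizes larvae. Depletion, silencing and adaptation could each bring the light to baseline or below within these few minutes.

The rise and bursts are best read as a real calcium response in the labelled neurons, and a direct effect on aequorin is not a credible explanation for them. At this dose, the response could reflect acidosis or hypoxia acting on the nervous system as well as sensory detection, so it should be described as evoked by carbon dioxide without assuming an olfactory route. The final fall should not be taken as evidence of inhibition unless a terminal discharge shows that charged reporter remains.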